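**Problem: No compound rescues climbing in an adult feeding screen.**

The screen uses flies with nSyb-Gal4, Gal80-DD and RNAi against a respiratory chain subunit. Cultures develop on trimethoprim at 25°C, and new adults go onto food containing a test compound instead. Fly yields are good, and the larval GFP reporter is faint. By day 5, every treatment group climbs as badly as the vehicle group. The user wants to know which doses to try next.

**Possible cause:** The flies were injured before dosing began. At 25°C, stabilized Gal80-DD restrains nSyb-Gal4 incompletely, allowing RNAi in developing neurons. A protective compound may then have little left to protect, whatever its dose. Good yields and faint GFP are both compatible with this problem.

**Diagnosis:** Compare untreated knockdown and control-RNAi flies for climbing on day 1. A deficit that early points to developmental leak. Also image neuronal mitochondria in larvae and new adults.

**Remedy:** Vortex solid trimethoprim into molten food at 50°C to 1 mM (0.29 g/L). Raise both crosses on it at 18°C until eclosion, allowing roughly three weeks. Use both the drug and the cold, because either alone permits more leak. Shift emerging adults to trimethoprim-free food at 25°C, with compound or vehicle.

**Before rescreening:** Require normal day-1 climbing, near-normal mitochondria and a subsequent decline on vehicle. Verify induction by immunostaining the reporter on days 1 and 7. Then retry the original doses, scoring weekly. Experience with this regimen is narrow, so validate a small batch first.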